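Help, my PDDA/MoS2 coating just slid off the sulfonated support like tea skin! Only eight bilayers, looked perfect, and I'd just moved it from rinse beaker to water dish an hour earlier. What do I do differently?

Next time, dry the membrane at 60 °C for 10 minutes after the final rinse, before it goes into water. Most likely charge attraction alone couldn't hold the never-dried film, and brief drying seems to pull it closer to the support. That recipe suits polysulfone/sulfonated polysulfone, so treat it as a starting point on other supports. Check flux afterwards. Some loss is normal, but complete drying collapses the support's pores.

The other suspect is a weak first layer. Soak the support overnight to remove preservative and let it swell, then give it 30 minutes in 2 g/L PDDA with about 0.1 M NaCl before continuing.

To tell which, split one new coupon and leave the pieces overnight, one dried then placed in water, one straight into water, and one in 10 mM NaCl. Adopt whichever treatment holds. If all peel, improve the priming or use a polydopamine undercoat. Lower samples in slowly and edge first, since the water surface can peel a loose film.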